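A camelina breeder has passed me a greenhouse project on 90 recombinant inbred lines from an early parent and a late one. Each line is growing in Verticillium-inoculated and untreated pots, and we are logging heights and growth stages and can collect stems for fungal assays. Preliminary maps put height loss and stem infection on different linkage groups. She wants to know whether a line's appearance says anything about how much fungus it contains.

I could say no because the loci differ, or assume that sick-looking plants hold more fungus. Either answer skips the possibility that both traits follow development time, which should vary widely with these parents.

I need three values per line. Days to maturity, D, must come from untreated pots, because disease can alter the schedule. Relative height, H, is the inoculated mean divided by the untreated mean, so naturally short lines are not counted as stunted. Colonisation, C, should be measured as each line ripens its first pods, since a single harvest date could catch different phases of invasion. I will plate shoot tips if infection is light and use quantitative PCR to separate heavily infected lines. The assays need not agree closely, so I will not mix them.

The heart of the job is to estimate a = r(H,D) and b = r(C,D). Their product is the correlation expected from development alone. In Arabidopsis, both can be negative, giving around +0.3, with the least stunted families tending to be the most colonised. I cannot borrow that sign for camelina. Its basis is narrow, and in Brassica crops worse symptoms can accompany more fungus. Opposite signs here would predict that stunted lines carry more, while either coefficient near zero would leave little indirect effect.

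Then I will compute the partial correlation, [r(H,C) − ab] / √[(1 − a²)(1 − b²)], resampling lines for an interval. This shows whether height is informative among lines of equal maturity, though it cannot establish cause.

I will repeat the work in another season with common reference lines and analyse each run alone. Finally, I will map H, C and D individually, treating any overlap as possible linkage or pleiotropy. Should H map inconsistently, I will use inoculated height, omit genetic dwarfs, and verify that the peaks do not appear in untreated plants. She should select on growth and fungal content separately, and check whether stunting occurs in her fields at all.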